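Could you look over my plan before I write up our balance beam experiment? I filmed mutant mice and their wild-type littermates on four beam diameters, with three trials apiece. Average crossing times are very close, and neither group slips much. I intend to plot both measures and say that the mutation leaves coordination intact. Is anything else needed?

That conclusion could declare impaired mice normal, because some crawl about as fast as healthy mice walk. Rewatch every trial with genotypes hidden, sorting them into walks (paws on top, belly up), crawls (belly dragging or sides gripped) and failures (falls, jumps, rescues). Work out each animal's walked share of all attempts. Compare that share, then times and slips by style, separately for each diameter, as only the middle beams or the thinnest may reveal a difference. This masking is not seen in every lab, so check whether your crawls take longer than walks on the same beam.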